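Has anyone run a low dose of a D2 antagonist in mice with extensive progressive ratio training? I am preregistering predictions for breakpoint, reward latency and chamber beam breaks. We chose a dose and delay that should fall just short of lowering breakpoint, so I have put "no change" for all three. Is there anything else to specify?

Give beam breaks their own prediction, which should be a decrease. Spontaneous movement can succumb to dopamine blockade before heavily practised, cued actions do. Breakpoint and reward latency both reflect practised actions, so they can stay flat in a mouse that moves less overall.

Specify counts divided by session duration, separately for front and rear beams, compared with matched vehicle sessions. State that lower rates will count as a drug effect even if performance holds. This ordering has limited support and is not universal, so check it at your own dose and delay.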